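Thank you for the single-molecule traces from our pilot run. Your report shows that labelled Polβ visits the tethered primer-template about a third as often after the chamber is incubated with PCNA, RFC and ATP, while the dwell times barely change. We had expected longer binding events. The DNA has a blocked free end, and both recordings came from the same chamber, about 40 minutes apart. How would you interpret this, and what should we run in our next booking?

The likeliest interpretation is that the primer end is available less often, because RFC remains there with PCNA or possibly because the loaded clamp itself is in the way. Polβ would then bind mainly to unoccupied junctions, giving fewer visits of normal duration. However, the pilot cannot separate this from chamber ageing, since adsorption, bleaching or loss of DNA over 40 minutes could also reduce the count.

For the next booking, I would run these in order:

- Record a mock-treated chamber on the same 40-minute schedule, alongside a repeat with the full mix. Use freshly diluted Polβ and fresh oxygen scavenger for every recording. A similar drop in both indicates ageing or handling, while no drop in either suggests the pilot's solutions had deteriorated.

- Load PCNA for about five minutes, wash out RFC and ATP, and then add Polβ. The blocked end should retain the clamp, so recovered visits would implicate RFC, provided PCNA remains. Confirm that with labelled PCNA if possible. Visits that stay below the mock rate would suggest obstruction by the clamp or by RFC retained with it.

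- In separate chambers, test RFC with ATP, and PCNA alone. The first reveals competition by the loader, and the second tests whether free PCNA sequesters Polβ.

Before then, the existing traces are worth another look. A visit rate that falls within each recording suggests deterioration. If some molecules go silent while others keep their original rate, stable blockage or lost DNA is more likely, and a DNA stain at the end of the next run would distinguish them. Also compare dwell times with the dye's bleaching lifetime, because bleaching could hide longer events.

If dwell times remain unchanged with loading confirmed and RFC removed, PCNA may simply not stabilise Polβ on this substrate. Polβ prefers short gaps, so a one-nucleotide gap with a downstream 5′ phosphate would be a useful positive control and the next substrate to try.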